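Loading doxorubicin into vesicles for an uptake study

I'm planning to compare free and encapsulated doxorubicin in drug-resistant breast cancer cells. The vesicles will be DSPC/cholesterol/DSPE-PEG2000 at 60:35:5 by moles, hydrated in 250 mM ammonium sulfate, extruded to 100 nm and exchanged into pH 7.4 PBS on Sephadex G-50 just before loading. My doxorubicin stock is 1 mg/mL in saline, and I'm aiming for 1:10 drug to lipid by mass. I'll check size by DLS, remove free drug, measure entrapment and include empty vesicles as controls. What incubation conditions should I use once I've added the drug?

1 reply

The temperature depends mostly on your main lipid. Pure DSPC melts at about 55 °C, and although 35% cholesterol largely smears out that transition, the bilayer remains tightly ordered at room temperature and at 37 °C. Doxorubicin has to cross it in its neutral form, so you need heat to load in a reasonable time. The cholesterol helps keep sulfate inside while the vesicles are hot, and the PEG lipid discourages aggregation.

Your stock is presumably the hydrochloride, and if it came from a clinical vial it may be acidified or contain lactose. Neither should matter here. Lactose stays outside and leaves with the free drug, while the small amount of acid is easily absorbed by PBS at ordinary mixing ratios. Saline is also nearly isotonic with your external buffer, so adding it won't shock the vesicles.

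Capacity could limit loading, but the numbers are comfortable. A 1:10 mass ratio is roughly 0.13 moles of drug per mole of lipid. Vesicles of this size enclose around 1.5 to 2 litres per mole of lipid, which at 500 mM ammonium gives you about a sixfold excess over drug. Exchanging the buffer just beforehand preserves that gradient, and precipitation with sulfate inside pulls uptake further along.

That leaves the PBS itself, since doxorubicin can aggregate and degrade in warm, neutral buffer. This would count against a long incubation, but most of the drug should reach the acidic interior within the first several minutes, where it is much more stable. It doesn't justify changing buffers, and your entrapment measurement will tell you the dose to match with free drug.

Warm the vesicles to 60 °C, mix in 100 µL of stock per milligram of lipid, and hold them there for 30 minutes with occasional swirling. Then cool to room temperature and remove free drug as planned. I'm confident this will work well with your formulation, and would expect entrapment of around 90% or better.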